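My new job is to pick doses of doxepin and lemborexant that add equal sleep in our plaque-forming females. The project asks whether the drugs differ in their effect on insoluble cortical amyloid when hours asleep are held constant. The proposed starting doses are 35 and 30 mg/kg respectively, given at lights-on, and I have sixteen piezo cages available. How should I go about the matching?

That is a heavily sedating dose of doxepin, and my cages sense only movement and breathing. In amyloid-model mice, it inflates piezo sleep more than lemborexant does, particularly during the dark hours. Perhaps quiet wakefulness gets counted as sleep, though that isn't settled. Doxepin does add real sleep at some hours, but tuning doses until the cage totals agree could build in the very duration difference I'm meant to remove.

So I need EEG/EMG on a subset. I'll budget for surgery, 5 recovery days and manual scoring. Each mouse will get vehicle and both drugs at lights-on, 3 days apiece in balanced order, with piezo running too. Washouts will start at 3 days, longer if clearance requires it.

I'll mark 10-second epochs as wake, NREM or REM and total them by hour and phase. Piezo minus EEG sleep gives me each animal's bias by treatment and phase.

I'll accept the doses only when the confidence interval rules out an EEG sleep gap that is substantial beside the gain. A clear gap means trying new doses and recording again, while a vague estimate means more mice. I won't sign off on cage totals alone.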